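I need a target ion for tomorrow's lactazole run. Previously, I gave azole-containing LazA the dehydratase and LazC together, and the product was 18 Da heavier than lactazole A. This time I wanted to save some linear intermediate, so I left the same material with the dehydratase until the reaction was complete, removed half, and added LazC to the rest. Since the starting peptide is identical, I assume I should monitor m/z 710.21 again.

Expect mainly m/z 692.20 (2+), which is Dha4-lactazole, 18 Da below native. The serine skipped last time can still react, and LazC probably just closed the ring before it did. With LazC withheld, all five free serines are dehydrated, including the one normally retained.

Check that your saved half is about 90 Da lighter than the azole intermediate, since the native pattern would remove only 72 Da. Then extract 692.20, 701.20 and 710.21. For native lactazole, give unmodified LazA all the enzymes at once.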